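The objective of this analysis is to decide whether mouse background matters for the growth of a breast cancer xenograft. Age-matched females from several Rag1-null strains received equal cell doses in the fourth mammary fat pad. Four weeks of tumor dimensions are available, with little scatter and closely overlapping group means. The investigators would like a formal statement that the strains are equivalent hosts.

Every tumor in this dataset grew in the fat pad, where strains can look alike even though they support very different growth under the skin. Narrow confidence intervals would establish equivalence only for this site, dose and time. Moving entirely to the flank would leave another gap, because a stromal gene's effect can be detectable only in the fat pad. Both patterns rest on one cell line and need checking in ours.

The general statement will therefore wait for a cohort randomized within each strain to either site. Sex, age, cell preparation and dose will be matched, with Matrigel omitted if engraftment allows. A pilot will set group sizes, and NOD versus C57BL/6 in the flank will check that a host effect is detectable.

Volume will be calculated as length × width²/2 and compared near day 21, before ulceration and necrosis interfere. A mixed model of log volume will include strain, site, time, their interactions and a random mouse effect. We will test the strain-by-site interaction and present strain ratios with confidence intervals separately for each site.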